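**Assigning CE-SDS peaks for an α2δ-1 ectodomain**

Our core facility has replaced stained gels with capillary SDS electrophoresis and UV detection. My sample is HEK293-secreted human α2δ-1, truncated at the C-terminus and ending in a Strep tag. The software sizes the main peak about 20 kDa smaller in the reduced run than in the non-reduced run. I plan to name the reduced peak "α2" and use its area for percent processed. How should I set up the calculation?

**Best answer**

Identify that peak before integrating it, because it may well contain the whole ectodomain. On slab gels, this type of construct can drop about 20 kDa on reduction while staying mostly uncleaved. Nobody has established why. Your capillary also infers size from the mobility of SDS-coated protein, so an earlier peak does not demonstrate loss of δ, however well the difference fits. The effect need not be equally large in your sieving polymer, so check the material directly.

Start by calculating the loss expected from real cleavage. For truncated δ, allow about 11 kDa plus glycans, and account for your tag.

Next, run a western of reduced and non-reduced aliquots and detect the Strep tag. Its position matters, since an N-terminal tag would follow the large chain in either case. If your C-terminal tag remains in the reduced main band, that band contains uncleaved protein. Keep small species on the gel and look near 25 kDa for released δ. Weak signal there with strong signal above points to a small cleaved fraction.

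Then weigh the same batch. Leave a portion overnight at 4 °C in 10 mM DTT, alongside an untreated portion. Desalt them and acquire linear-mode MALDI-TOF spectra with sinapinic acid as the matrix. An uncleaved chain barely changes mass, whereas cleaved protein loses all of δ. Use the untreated portion as your reference, because glycans can put this protein tens of kilodaltons above its sequence mass.

Finally, compare the two answers. Incomplete reduction can leave cleaved chains attached, so resolve any conflict by repeating under denaturing conditions.

Neither assay supports an exact percent processed. Meanwhile, report both apparent sizes, state that they leave processing unproven, and describe the sample as probably mostly uncleaved pending these checks. Retest if you change the host or truncation, and remember that the native, anchored subunit normally is cleaved.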